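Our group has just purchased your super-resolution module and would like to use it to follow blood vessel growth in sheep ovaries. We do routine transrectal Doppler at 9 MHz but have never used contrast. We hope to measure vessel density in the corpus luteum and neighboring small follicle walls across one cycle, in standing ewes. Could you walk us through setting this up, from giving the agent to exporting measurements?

Start with one midluteal ewe. Luteal density is realistic, but small follicle walls may be lost to motion.

- Confirm that your probe supports contrast mode, and check the module's required input format and frame rate.
- Inject about 1 mL of SonoVue through a jugular catheter and flush with 5 mL of saline, adjusting until bubbles appear separate.
- Brace the probe and record for two to three minutes at MI below 0.1 and maximum frame rate.
- Correct motion, discard out-of-plane frames, track bubbles and outline each structure on B-mode.
- Export vessel area fraction, region area and usable duration. Exact commands depend on your version, so follow its manual.

If follicle walls look empty and frames reach a detection cap, reprocess without it, since bright luteal signal may crowd them out. Uncapping admits false detections, so denoise before localizing for measurement.

Scan every two to three days with fixed settings, repeating one scan to measure variability. If motion defeats tracking, use contrast time-intensity curves.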